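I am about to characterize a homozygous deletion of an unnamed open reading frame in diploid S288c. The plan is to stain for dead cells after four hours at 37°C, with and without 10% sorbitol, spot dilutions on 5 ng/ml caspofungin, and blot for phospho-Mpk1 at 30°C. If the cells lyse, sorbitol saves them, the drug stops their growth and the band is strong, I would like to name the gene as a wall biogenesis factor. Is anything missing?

A name chosen on those results could credit the gene with building the wall when its job is letting glycerol out. Diploids lacking RGC1 and RGC2 give your entire predicted pattern because export through Fps1 is impaired and glycerol accumulates.

The essential addition is an intracellular glycerol assay. Use unstressed cells growing exponentially in YPD, divide by A600, and run the parent and fps1Δ in parallel.

Add a digestion curve too. Wash 30°C cultures, bring them to roughly 0.7 A600 in water, and read absorbance over time with and without Zymolyase 20T at 150 µg/ml. The rgc mutant lyses more slowly than its parent, although that says nothing certain about mechanical strength.

Should glycerol be several-fold elevated, remove both GPD1 and GPD2 and redo your three assays. One deletion does not suppress the rgc mutant's lysis. Put the pair into an established wall mutant too, in case the rescue is general.

Hold the name until then. Follow Fps1 if high glycerol comes with specific rescue, and follow wall or signaling defects if glycerol is ordinary.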